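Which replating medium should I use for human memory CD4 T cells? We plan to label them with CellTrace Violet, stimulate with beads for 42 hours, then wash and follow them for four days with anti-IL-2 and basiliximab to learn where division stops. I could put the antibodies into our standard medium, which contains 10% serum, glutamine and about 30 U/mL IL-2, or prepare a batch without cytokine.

Best answer: Your measurement comes days after you cut off a signal that does more than one job. Whenever a growth signal also sustains life, removing it can empty the culture before the process under study finishes.

Here the signal is IL-2, and the number you want is the late plateau in mean division number. In cytokine-free medium, that could rest on so few survivors that you mistake a sampling fluctuation for the stopping point.

You might expect the standard medium to prolong division. In briefly activated human naïve cells, however, about 30 U/mL IL-2 added with both blockers improves survival and leaves division essentially unchanged, despite being roughly three times what the antibodies can neutralize. The evidence comes from one laboratory, and memory cells may respond differently, so treat it as a promising starting condition.

Pilot the standard medium, with IL-2 at 31.6 U/mL, anti-IL-2 clone MQ1-17H12 at 5 µg/mL and basiliximab at 1 µg/mL, beside antibodies-only wells. Each day, divide the absolute live count in generation i by 2^i to get cohort numbers. Their total should be higher with IL-2 at late times, while mean division number should match wherever both conditions have enough cells. If your memory cells divide further, lower the IL-2 before running the full experiment.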